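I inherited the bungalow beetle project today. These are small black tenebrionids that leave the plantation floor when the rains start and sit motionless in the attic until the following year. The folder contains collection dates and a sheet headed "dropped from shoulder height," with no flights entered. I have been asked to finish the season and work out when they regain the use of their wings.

"Regain" assumes they lost something. All that sheet tells me is that falling didn't make them fly, and a dormant beetle with working wings could behave just the same. What would they still care about? Probably not food or a lamp. They came indoors to stay dry, so I should give them wet feet and take away the option of walking off.

I'll need an earthen tile in a plastic tray, half covered with water, its exposed surface wet and no edge touching a wall. About 20 beetles, picked at random, go on top. I'll tally fliers, stayers and any that end up in the water, then report fliers over total each month until after they wake.

First comes a pilot with separate dormant groups for dropping and for the tile. Flight in either settles that some can fly, and the slowest takeoff will guide a generous fixed cutoff. I need that check because the support comes from just one species. If nothing leaves, I'll try active adults and another escape stimulus. I won't write "degenerated muscles" without dissecting.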